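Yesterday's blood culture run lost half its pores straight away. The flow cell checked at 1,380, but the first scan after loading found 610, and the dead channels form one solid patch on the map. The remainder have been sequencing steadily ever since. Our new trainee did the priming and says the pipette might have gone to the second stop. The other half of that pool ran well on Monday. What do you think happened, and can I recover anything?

Almost certainly an air bubble went in during priming. Going to the second stop can push air across the array, destroying the membranes in one solid patch. A dirty library would cause widespread, continuing losses, and Monday's run clears the pool.

Those pores are gone for good, but the reads are sound.

1. Keep sequencing, expecting roughly half the usual output. Don't chase any visible bubble, since moving it kills more pores.
2. If barcodes fall short, run longer, add Monday's reads, or recover the library from the SpotON port for another flow cell.
3. Next time, draw back 20 to 30 µL from the priming port first, then prime by dialling the pipette down, leaving a little liquid in the tip. Let your trainee practise on a spent cell.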